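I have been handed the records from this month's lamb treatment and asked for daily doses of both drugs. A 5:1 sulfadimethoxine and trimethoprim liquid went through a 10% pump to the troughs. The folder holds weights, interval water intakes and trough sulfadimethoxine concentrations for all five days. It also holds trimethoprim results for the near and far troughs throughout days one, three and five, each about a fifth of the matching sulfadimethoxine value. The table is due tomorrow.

A hasty division by five would overstate trimethoprim if it had dropped out between stock and trough, as it can when concentrated stock is pumped into water lines. Here, though, both drugs were measured where the lambs drank, and the ratio held at the beginning, middle and end of this course. I can go ahead. I will sum sulfadimethoxine concentration (mg/L) times intake (L/kg) for each day, do likewise for trimethoprim where it was measured, and divide the sulfadimethoxine dose by five for days two and four, marking those values as calculated.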